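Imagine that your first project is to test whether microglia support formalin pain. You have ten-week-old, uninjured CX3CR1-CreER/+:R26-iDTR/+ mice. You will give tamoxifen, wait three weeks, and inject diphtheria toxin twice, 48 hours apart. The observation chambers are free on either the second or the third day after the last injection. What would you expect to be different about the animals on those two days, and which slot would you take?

Look only at the spinal cord and you'll see little difference, because microglia are largely gone on both days. Now look at the dorsal root ganglia. In these mice, macrophage numbers there are low on day 2 and nearly normal on day 3. Your three-week wait protected cells that get replaced, like blood monocytes, but left long-lived recombined cells vulnerable. So the earlier slot risks mixing two losses.

Will the mice behave differently on the two days? That isn't established, and a refilled ganglion doesn't necessarily function normally. Nor can behaviour tell you which cells you removed, since macrophage depletion can also shrink formalin's second phase and spare the first.

You therefore need tissue. Pilot both days against toxin-only controls, with Iba1 on dorsal horn and lumbar ganglia and F4/80 on paw skin. Then do those stains again on the mice you test.

Take the day 3 slot, provided ganglia and skin are at normal counts while microglia are still missing. If recovery lags, sample later, and if no day separates the losses, claim only their combined effect.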